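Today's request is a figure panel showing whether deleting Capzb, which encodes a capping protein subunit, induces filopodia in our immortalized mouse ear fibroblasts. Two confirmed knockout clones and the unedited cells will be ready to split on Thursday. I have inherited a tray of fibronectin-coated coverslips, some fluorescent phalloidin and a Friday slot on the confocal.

Most people would seed that tray and count. But fibronectin can hide the answer, because these mutants may pile up stress fibers and adhesions there and sprout filopodia only when loosely attached. I will therefore make uncoated glass and poly-L-lysine my main conditions and keep the tray for comparison. Both clones and the unedited cells go onto all three. For each surface, I will subtract unedited from knockout filopodia per cell, then compare those gaps. A gap that disappears only on fibronectin would point to masking by the coating.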